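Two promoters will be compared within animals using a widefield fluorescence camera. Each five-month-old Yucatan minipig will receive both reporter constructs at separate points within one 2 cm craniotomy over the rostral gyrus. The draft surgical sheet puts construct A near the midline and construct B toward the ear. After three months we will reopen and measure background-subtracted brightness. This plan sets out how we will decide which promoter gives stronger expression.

A quick comparison would probably favor A even if the promoters were equally strong. As the young skull remodels, bone comes to overlie the lateral cortex while medial cortex remains in view. The camera would record B as dim or absent because of where it was injected.

The layout will therefore be changed. Both constructs will go in the medial half, one in front of the other, away from the sagittal sinus and its veins. Their order will alternate between animals, and each position will be marked on a photograph of the vessels.

Before measuring brightness, we will confirm from those vessels that both patches are fully exposed. If either is missing or cut off by the rim, we will widen the craniotomy laterally, resecure the protective silicone disk and take a new image. We will calculate A minus B within each animal only for fully exposed pairs. Covered patches will be treated as missing data, never as zeros.

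The expected shift has only qualitative support, so we will log distances to the bone edge at both surgeries to check its direction and size.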